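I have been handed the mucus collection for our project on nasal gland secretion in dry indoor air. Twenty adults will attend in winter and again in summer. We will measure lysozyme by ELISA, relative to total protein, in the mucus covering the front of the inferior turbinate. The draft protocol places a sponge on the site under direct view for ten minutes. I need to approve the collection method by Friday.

My first question is whether the sponge will touch the tissue whose secretions we want. That becomes doubtful when the target comes from Bowman's glands. They belong to the olfactory mucosa, which is scattered deep within the cleft, and even a carefully placed sponge probably brings back mainly respiratory mucus. For that job I would choose a one-minute lavage with 1 mL of warm saline, with the person kneeling forehead to floor, because it gives considerably more gland marker per unit protein.

Our site, though, is the front of the inferior turbinate. It is easy to reach, and respiratory mucus is exactly what we mean to measure. There is no hidden olfactory patch for the sponge to miss. Tipping people upside down with saline would only mix in secretions from regions we are not asking about.

I will approve the sponge as drafted. We will use the same spot and the same ten minutes at both visits, spin out the fluid, freeze it promptly, and divide lysozyme concentration by total protein concentration.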